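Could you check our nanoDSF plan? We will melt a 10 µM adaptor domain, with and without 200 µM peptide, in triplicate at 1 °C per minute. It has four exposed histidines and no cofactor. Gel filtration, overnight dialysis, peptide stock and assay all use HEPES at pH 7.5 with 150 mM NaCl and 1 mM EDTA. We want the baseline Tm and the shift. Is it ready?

You are treating a purified protein as having nothing bound, so I first looked for anything it might have acquired. Exposed histidines at this pH can catch zinc from equipment or a peptide stock, even when the protein isn't a metalloprotein. By holding the fold together, that metal may push Tm upward, which is why people compare untreated samples with Chelex-treated ones.

For this to happen, metal has to be available. Your buffer carries a hundredfold excess of EDTA over protein, and EDTA binds zinc far more tightly than an accidental surface site does. It has all night to take up exchangeable metal, and it also covers traces arriving with the peptide. Run the plan as written, subtract the Tm without peptide from the Tm with it, and state the full buffer composition.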